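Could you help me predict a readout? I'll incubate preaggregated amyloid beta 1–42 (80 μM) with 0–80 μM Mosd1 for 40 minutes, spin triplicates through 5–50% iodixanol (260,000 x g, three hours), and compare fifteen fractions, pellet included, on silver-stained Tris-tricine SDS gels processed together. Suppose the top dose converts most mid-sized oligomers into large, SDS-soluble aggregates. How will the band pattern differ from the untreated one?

An amyloid beta molecule in this experiment begins as a monomer or as part of an oligomer or larger assembly. During 40 minutes with the top dose of Mosd1, most mid-sized oligomers join large aggregates. The untreated sample ages for the same period, so spontaneous aggregation is represented in the comparison.

On entering the gradient, each aggregate leaves free Mosd1 behind and is diluted, which could allow it to come apart. To erase the result, however, it would have to dissociate early in the spin. Large assemblies sediment quickly at 260,000 x g and are held together by many contacts, and material released after reaching the lower gradient stays low in the tube. Some smearing is more likely than reversal.

After collection, the molecule meets SDS sample buffer, and its aggregate dissolves. Its former size is now recorded only by the fraction it occupies. It migrates mainly as the roughly 4.5 kDa monomer, perhaps with faint SDS-stable small oligomers. Silver then stains it with a limited linear range, so strong bands may saturate and weak ones disappear. That distorts percentages, but on gels processed together it is very unlikely to conceal or reverse the movement of most of an oligomer population.

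The expected change is therefore a shift in intensity between lanes, with the main band staying at about 4.5 kDa. At 80 μM Mosd1, that band will be much weaker in the oligomer fractions, roughly 4–7 counting from the top, and stronger in the dense fractions, roughly 10–15, including the pellet if the aggregates are large enough. The top monomer fractions should change little unless monomer is also recruited, and lower doses should give smaller shifts. No new high-molecular-weight band is expected, although Mosd1 itself may appear below amyloid beta if it is retained and stained.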